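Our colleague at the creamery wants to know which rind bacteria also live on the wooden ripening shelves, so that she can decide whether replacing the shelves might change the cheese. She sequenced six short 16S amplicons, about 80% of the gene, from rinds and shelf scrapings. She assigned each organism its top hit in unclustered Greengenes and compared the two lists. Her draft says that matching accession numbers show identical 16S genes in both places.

The comparison depends on each accession being the only one that fits its reads, and that will often be untrue. With a panel like this, expect around 60% of database entries to lack a unique signature, even with perfect data. V4 would leave about 80% without one. Close relatives often differ only between or beyond the amplicons, so the software's top hit may be an arbitrary choice among ties. Different organisms can receive one accession, and one organism can receive different accessions in different samples.

She should establish the ties before comparing sites. Run the primers computationally against all distinct references, permitting about two mismatches each, and cut the products down to the bases actually read, minus primers. Merge entries that agree across all six regions, counting non-amplification as a state. This also checks the rough percentages above, which rest on one panel and database.

Next, fit abundances jointly across regions and compare rinds with shelves by group, marking which groups have just one member. A shared group supports shared sequenced regions. Claiming that the shelves supply the same strains would need isolates or genome data.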